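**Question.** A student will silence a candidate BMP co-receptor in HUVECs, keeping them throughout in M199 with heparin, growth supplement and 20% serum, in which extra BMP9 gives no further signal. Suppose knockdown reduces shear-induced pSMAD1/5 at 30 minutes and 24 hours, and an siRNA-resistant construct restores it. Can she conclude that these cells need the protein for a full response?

**Model answer.** The rescue disposes of the usual concern about off-target effects.

The experiment asks whether a possible ligand-gathering helper is necessary, and such helpers can appear essential merely because an assay provides little to gather. This is probably why Endoglin knockdown impairs the acute response in 0.2% serum, although in 20% it has no detectable acute effect and later raises the signal.

That explanation requires a shortage. These cells are never starved, and the failure of extra BMP9 to increase signaling shows that they have enough. Both early and adapted cells are also covered. She should accept the ordinary reading and report that cultured HUVECs need the protein for a full SMAD1/5 response to shear.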